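Anyone using a plant hormone receptor rebuilt to recognise a new chemical would assume that it now ignores the hormone. I read that it can still respond weakly, probably because its pocket keeps some affinity, so a high hormone dose trips both natural and rebuilt switches. What I take from this is that a supposedly excluded route may still deliver part of a response.

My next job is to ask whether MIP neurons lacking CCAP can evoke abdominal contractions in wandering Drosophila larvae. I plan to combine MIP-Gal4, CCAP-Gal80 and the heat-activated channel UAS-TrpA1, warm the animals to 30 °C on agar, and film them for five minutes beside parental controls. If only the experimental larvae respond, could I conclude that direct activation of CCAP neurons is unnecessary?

The CCAP cells are my supposedly deaf receptor, and warmth is my hormone. If they make a little TrpA1, they may fire too, and I would call the behaviour independent of cells that I had been stimulating. The receptor problem is eased by lowering the dose, but less heat would weaken the very same channel in my target cells. I need better repression instead.

CCAP-Gal80, despite its name, leaves MIP-Gal4 partly active in the CCAP neurons of abdominal neuromeres 1–4, probably because it supplies too little Gal80. Lines made from the co-expressed bursicon genes, Burs-Gal80 and Pburs-Gal80, suppress it there. That is known from reporter staining, so unwanted firing remains a suspicion. Since the CCAP cells of neuromeres 8–9 lack bursicon, I will add Pburs-Gal80 and keep CCAP-Gal80. The pair is untested, so before interpreting any contractions I will cross in UAS-mCD8-GFP and check, segment by segment, that CCAP-stained cells lack GFP while my targets retain it.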